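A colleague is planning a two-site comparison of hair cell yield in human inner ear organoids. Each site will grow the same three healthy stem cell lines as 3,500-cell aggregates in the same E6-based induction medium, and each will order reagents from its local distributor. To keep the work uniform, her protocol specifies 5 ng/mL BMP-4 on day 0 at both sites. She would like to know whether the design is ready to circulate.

Have each site calibrate its own BMP-4 before the comparison begins, and share one lot if possible. Writing the same concentration into both protocols does not ensure the same induction. One dose can cover several healthy lines within a lot, but the right dose for another lot or supplier may be as much as sixteenfold away. Protein activity or handling could be responsible, and either might be mistaken here for a difference between sites.

Each site should test 0, 0.625, 1.25, 2.5, 5, 10 and 20 ng/mL. On day 3, it should image about ten aggregates per dose and average the outer epithelial thickness at three positions on each. The guide is 36 µm, within about 6 µm. A thicker layer calls for more BMP-4, and a thinner one for less.

Because findings vary among labs, both sites should grow all doses to day 21, count aggregates with vesicles positive for CDH1, TFAP2A and SOX10, and confirm the best dose in all three lines. Circulate the protocol with that procedure in place of the fixed concentration.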